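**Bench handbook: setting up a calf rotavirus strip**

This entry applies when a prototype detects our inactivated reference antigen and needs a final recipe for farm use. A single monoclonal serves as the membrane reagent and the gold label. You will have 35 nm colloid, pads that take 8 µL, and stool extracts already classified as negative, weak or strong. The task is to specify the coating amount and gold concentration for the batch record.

1. **Salt-challenge OD 1 gold coated with increasing antibody.** The lowest dose holding A540/A620 near 3 is the stabilizing minimum, which anchors the series.
2. **Coat at 0.5, 1, 1.5 and 2 times that dose, then block, wash and scan.** Sparse coatings can aggregate.
3. **Dispense every coating at OD 0.5, 1, 2, 4, 6 and 8, in 8 µL.** Being generous with either setting can cost signal, apparently because detector fills the epitopes before the membrane can bind them. Washing and a multivalent virus do not guarantee protection.
4. **Run negative, weak and strong extracts in duplicate.** Weak samples should reveal excess detector first, and negatives reveal background.
5. **Record the stable condition giving the darkest weak-positive line with clean negatives.** Some assays favor about OD 0.5, whereas others gain until background intervenes at OD 4–6. Test beyond any winner on the boundary.
6. **Compare it with the prototype on replicated serial dilutions.** Findings differ among laboratories, so the benefit needs checking on this strip.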